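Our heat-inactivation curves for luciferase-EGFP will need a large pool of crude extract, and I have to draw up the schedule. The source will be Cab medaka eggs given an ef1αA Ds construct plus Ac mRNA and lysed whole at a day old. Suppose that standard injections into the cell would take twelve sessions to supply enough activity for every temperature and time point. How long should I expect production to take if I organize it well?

The activity in a pool comes from the number of eggs injected, the share that reach harvest, and the enzyme in each whole egg. Enzyme counts wherever it lies, so the site that best labels the embryo needn't fill my tubes fastest.

With this construct, yolk injection gives about 3.5 times the cytoplasmic activity per unit protein in fluorescent eggs, while survival drops from around 80% to 70%. Assuming similar protein per egg and a similar share of fluorescent survivors, I estimate 3.5 × 0.7 ÷ 0.8, or roughly three times the return per injection. At the same pace, twelve sessions would become about four. I couldn't claim that saving with a β-actin plasmid.

I'll put 2–4 nL into the yolk at the one-cell stage, using 10 ng/µL plasmid and 100 ng/µL Ac mRNA, and harvest after a day at 28°C. My first few clutches will include equal-volume cytoplasmic injections and uninjected siblings. I'll pencil in four sessions, then fix the schedule from the measured activity above background per injected egg.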